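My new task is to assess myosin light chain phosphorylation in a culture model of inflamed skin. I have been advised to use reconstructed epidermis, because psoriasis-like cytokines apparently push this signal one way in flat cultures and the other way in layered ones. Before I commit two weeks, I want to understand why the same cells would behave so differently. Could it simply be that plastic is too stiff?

Stiffness doesn't account for it, because monolayers respond in the same direction on soft gels. The effect itself is clear: after 24 hours of these cytokines, phosphorylation is up in keratinocyte monolayers and down in reconstructed human epidermis.

The cause is unsettled. One possibility is that weakened junctions can no longer anchor force in tissue, while cells in a monolayer can still pull on focal adhesions. Another is that the cytokines reverse the differentiation that builds up phosphorylated myosin at junctions. Culture conditions could also shift the timing, which would call for earlier samples if my question were about the early response.

I don't have to choose among these, since measuring in tissue works under all of them. Nor can I substitute junction damage or nuclear YAP. Both appear in either model, and both occur in monolayers even with myosin inhibited.

So I will spend the two weeks. I will grow stratified epidermis, section treated and untreated cultures at 24 hours, and compare background-subtracted staining for mono- and diphosphorylated light chain.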